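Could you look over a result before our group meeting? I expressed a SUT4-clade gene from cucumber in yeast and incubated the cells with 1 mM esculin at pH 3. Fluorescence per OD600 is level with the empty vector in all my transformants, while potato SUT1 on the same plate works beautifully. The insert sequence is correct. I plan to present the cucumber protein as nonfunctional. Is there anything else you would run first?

Yes, repeat it with 8 mM esculin at pH 5. Your conditions favour high-affinity SUT1, and an active low-affinity carrier may show nothing above background at 1 mM. This change has not helped in every lab, so verify it by including 1, 2 and 4 mM, watching for precipitate and pairing each with empty vector. Where the strains separate reproducibly, add 20 mM sucrose, glucose or sorbitol in separate wells. A partial drop that is clearly largest with sucrose supports specific transport. Should nothing separate, test radiolabelled sucrose before making that claim.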